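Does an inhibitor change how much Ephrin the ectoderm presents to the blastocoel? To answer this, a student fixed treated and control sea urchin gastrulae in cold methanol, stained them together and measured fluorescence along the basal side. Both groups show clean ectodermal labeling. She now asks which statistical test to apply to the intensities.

Normally one would compare mean intensities across replicate cultures, but here those means omit most of the relevant signal. Ephrin sits largely on cytonemes, delicate basal extensions that methanol fails to preserve even though the ectoderm still labels well. Switching to everyday formaldehyde in seawater or PBS would not save them.

Before any statistics, she needs new embryos from both groups, drained of seawater and fixed identically for 20 minutes in cytoskeleton-stabilizing PEM fixative (formaldehyde with PIPES, EGTA and magnesium). She should verify projections in controls with phalloidin, then quantify a region extending at least 15 µm into the blastocoel.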